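Does a blocker remove only what its label says? Blocking N-type calcium channels in cortical dendrites should lower calcium entry, yet raises it. Those channels also switch on potassium channels that end the voltage spike, so the spike broadens and other routes admit more calcium.

Capsaicin, used to silence sensory nerves around rat gut vessels, releases a peptide that also suppresses the vessel lining's nitric oxide. Dilation lost that way gets credited to nerves, while the customary check on the lining looks normal.

Both subtractions contain two processes and report one.

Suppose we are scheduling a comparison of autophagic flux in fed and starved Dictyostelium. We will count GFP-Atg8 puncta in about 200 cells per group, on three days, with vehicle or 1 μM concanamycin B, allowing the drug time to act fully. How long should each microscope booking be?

The booking depends on exposure, and this too is a subtraction that trusts a blocker. Concanamycin corresponds to capsaicin, and healthy appearance to the reassuring check. The second process is less certain here, but is probably reporter collecting on aggregates or other membranes. Any such gain would inflate flux, and more replicates would only make the error more precise. We can't disable an unidentified process, so we remove the intended one. Before booking:

1. Express the same reporter in wild type and a matched atg1 knockout.
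2. Give both drug or vehicle, fed and starved, for 30, 60, 90 and 120 minutes, monitoring viability.
3. Set the minimum where lysosomes are impaired and wild-type puncta reproducibly accumulate.
4. Set the maximum where the knockout's drug-minus-vehicle count leaves zero, even if inhibition is unfinished.
5. Book around one intermediate time that suits both conditions, and confirm there that any knockout response is too small to matter.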